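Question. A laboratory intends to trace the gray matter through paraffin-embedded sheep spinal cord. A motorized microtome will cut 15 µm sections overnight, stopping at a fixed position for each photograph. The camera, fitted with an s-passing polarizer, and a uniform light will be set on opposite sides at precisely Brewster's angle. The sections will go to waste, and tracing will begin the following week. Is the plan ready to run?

Model answer. Movement between frames is the obvious worry, but the fixed stopping position should keep it small and correctable.

The plan is more vulnerable in relying on a mirror-like reflection to reveal internal composition. Such a reflection probably says more about how an object was smoothed than about what it contains, and it can bury the weaker signal from the contents. With brain in wax, precise Brewster alignment produces prominent knife lines and poor separation of gray from white matter. Cord contains the same two tissues, which is good reason to suspect the same problem, though it needs testing. The gray horns might prove untraceable, and nobody would find out until the specimen had been consumed.

The run should therefore wait for a lighting trial. Cut until horns and white columns are both exposed, and take a reference picture. Retain the polarizer and the camera position, then move the light upward by a few degrees, directing it down at the block. Try several offsets without cutting again. A small departure restores contrast in brain, whereas an excessive one lets underlying tissue show through. Choose the clearest horns with negligible show-through, accepting some striping, and clamp the light. Identify gray matter by its butterfly shape, as it may have switched from darker to brighter or the reverse. Before starting the overnight run, collect a short stack and view it from the side, where smearing along the cutting depth would suggest reducing the offset.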